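Three subunits meet at the tip of the HIV envelope protein. Under the electron microscope, some antibody fragments appear only on stray single subunits, as though binding had broken the assembly. More probably, their site is covered in the closed form, since they can bind assemblies that are open but intact.

The general point is that a difference in exposure can be mistaken for a biological event.

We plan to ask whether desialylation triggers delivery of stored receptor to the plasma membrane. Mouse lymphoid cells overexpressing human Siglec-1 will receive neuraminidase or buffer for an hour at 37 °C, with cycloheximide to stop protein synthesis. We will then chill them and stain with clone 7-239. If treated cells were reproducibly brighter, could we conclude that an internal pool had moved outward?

The stimulus also rearranges the target's immediate surroundings, and a newly uncovered site gives the same signal as a newly arrived one. Siglec-1 engaged with its own cell's sialic acids resembles the closed assembly, and desialylated Siglec-1 the open one. Controls will be undercounted, so we could infer trafficking where none occurred. Cycloheximide excludes only new synthesis.

Staining by 7-239 is expected to rise after neuraminidase through unmasking alone, although the antibody binds half-maximally at about 3 nM. This sensitivity belongs to the clone, for 7D2 also blocks ligand binding yet changes little, making it the better measure of amount.

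Stain separate aliquots with each, titrated on both groups, and compare background-subtracted fold changes. A rise in 7-239 with nearly constant 7D2 indicates exposure of resident receptor. If both increase substantially, confirm a larger surface pool by biotinylation and immunoblotting before proposing delivery from stores.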